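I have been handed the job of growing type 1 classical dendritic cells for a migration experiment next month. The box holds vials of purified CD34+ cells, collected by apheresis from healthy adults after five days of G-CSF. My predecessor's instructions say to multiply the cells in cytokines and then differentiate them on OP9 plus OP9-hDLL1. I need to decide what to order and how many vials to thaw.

Does adult blood call for different handling? It can when the donors are non-mobilized. Those progenitors may refuse to grow in cytokines alone and yield little on OP9 feeders. For them, I would go straight onto irradiated human marrow mesenchymal stromal cells and OP9-hDLL1, three to one.

My donors had G-CSF, though. These are mobilized cells, which the inherited protocol was designed to handle, so I will keep it and order the usual reagents.

I will thaw one vial, count viable cells, pre-expand as written, and transfer them onto OP9/OP9-hDLL1. At harvest I will sort XCR1+CLEC9A+ cells, because CD141 would also pick up monocytic cells and the bulk culture will contain other dendritic cells. My progenitor requirement is the number of cells the migration assay needs, divided by gated yield per thawed progenitor and then by sorting recovery. That tells me the number of vials.

Experience with these cultures is mixed from lab to lab, so I will treat that first vial as my check before thawing the rest.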